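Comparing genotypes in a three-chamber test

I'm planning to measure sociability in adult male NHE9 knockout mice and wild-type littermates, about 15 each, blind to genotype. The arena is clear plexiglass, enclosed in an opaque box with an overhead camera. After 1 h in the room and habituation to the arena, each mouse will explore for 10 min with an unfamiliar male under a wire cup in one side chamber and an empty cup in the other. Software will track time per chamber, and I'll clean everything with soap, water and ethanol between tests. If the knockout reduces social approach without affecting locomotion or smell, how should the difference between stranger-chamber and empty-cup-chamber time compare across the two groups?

Let's imagine we finish with the wrong answer despite good tracking, cleaning and matched littermates. What could have slipped through? One candidate is that mice favoured one side for its light, noise or view, and we scored that as interest in the stranger.

We can write each mouse's score as social attraction plus side preference. The opaque box removes most room cues, cleaning limits scent trails, and habituation makes both sides familiar. Any remaining preference shared by the genotypes shifts both scores and largely drops out when we compare groups. To erase a real deficit, it would have to be strong enough to keep mice on one side regardless of its contents, or differ between genotypes by about as much as the social effect. Nothing here suggests either. Alternating the stranger's side within each genotype, and checking chamber times during habituation, covers what remains.

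We might also wonder whether knockouts simply move less or fail to smell the stranger. Either could shrink the score, but both are excluded by your premise.

So we expect stranger-chamber time minus empty-cup-chamber time to be clearly positive in wild types and smaller in knockouts. It would approach zero if social preference were abolished, and stay positive with a partial deficit. We should compare that difference directly between genotypes.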